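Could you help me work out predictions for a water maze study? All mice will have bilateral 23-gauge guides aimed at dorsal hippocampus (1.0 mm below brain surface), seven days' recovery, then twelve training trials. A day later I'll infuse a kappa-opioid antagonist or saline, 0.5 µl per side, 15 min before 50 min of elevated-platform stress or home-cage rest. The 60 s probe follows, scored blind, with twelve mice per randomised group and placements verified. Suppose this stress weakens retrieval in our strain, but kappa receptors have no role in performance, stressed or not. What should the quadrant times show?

I start from the fact that both the water maze and hippocampal cannulation were worked out in rats. They rely on a brain large enough to tolerate the hardware and confine the injection, and on an animal that searches steadily when put in water. Do mice meet those conditions well enough?

A 23-gauge guide is about 0.64 mm across, which is substantial in a mouse, so I wonder whether damage could erase the spatial memory I want to measure. At 1.0 mm deep, though, the guides end around the deep cortex and white matter, largely sparing the hippocampus. Every group carries the same injury and trains after surgery. Damage would have to push rested mice close to chance to hide the stress effect, which seems unlikely.

Next, 0.5 µl could spread beyond dorsal hippocampus. That would complicate locating a drug effect, but if kappa receptors play no role, blocking more of them changes nothing. A rescue would need an off-target action at a sufficient dose, and I have no particular reason to predict one.

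Mice also float and hug walls more than rats, and twelve trials is fairly brief training. Still, that is usually enough for a measurable preference, and you stipulate that stress weakens retrieval in this strain. Swim speed and wall time from the same tracks would expose a serious performance problem.

So I expect both rested groups to favour the target quadrant about equally, perhaps spending roughly 22 to 28 s there against a chance level of 15 s. Both stressed groups should fall by a similar amount, to roughly 15 to 20 s, with the lost time spread over the other quadrants. That is a main effect of stress, with no drug effect and no stress-by-drug interaction. The antagonist should neither rescue stressed mice nor alter rested ones.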